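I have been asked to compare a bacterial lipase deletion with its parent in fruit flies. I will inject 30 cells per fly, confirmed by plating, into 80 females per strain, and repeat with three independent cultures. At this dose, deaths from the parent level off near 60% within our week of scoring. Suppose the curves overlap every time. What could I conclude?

I would be declaring something unimpaired from a single strength of challenge. That misleads when the challenge is so far beyond sufficient that reduced activity still gives the full outcome. With a very lethal bacterium, a few dozen cells can do this, probably because even a weakened mutant swamps the host. One then has to drop just below the fully lethal dose, however clearly a crippled control strain stands out.

But that requires a ceiling, and about 40% of my flies will survive the parent. The outcome is already in the balance, so a loss of virulence has room to show. Further dilution is unlikely to help.

I will keep the planned dose and compare the strains by log-rank test. If they overlap, I will report no detectable contribution of the lipase after injection, giving times to death and final survival with confidence intervals.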